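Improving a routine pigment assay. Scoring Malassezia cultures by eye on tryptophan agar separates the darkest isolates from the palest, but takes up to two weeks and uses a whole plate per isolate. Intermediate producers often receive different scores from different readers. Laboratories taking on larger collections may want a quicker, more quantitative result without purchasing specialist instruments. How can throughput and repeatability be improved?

Grow the isolates on tryptophan agar in 24-well plates and measure their colour with an ordinary flatbed scanner. This fits several isolates in triplicate on each plate and replaces subjective scores with numbers.

Check the base first, as plain Tween 80 agar can make some capable M. furfur producers look weak, at least at low tryptophan doses. Prefer peptone-free modified Dixon or a glucose, salts and lipid medium containing sulfate, since a separate carbon source and inorganic sulfur promote pigment. Pilot 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, choose a dose where colour has not saturated, and retest pale isolates on the other base.

Dispense 1 ml of agar per well. Wash cells from fresh cultures of the same age to remove competing nitrogen, disperse clumps in dilute Tween 80 and adjust to a common density, such as an OD600 of 1. Spot 10 µl per well and incubate at 30 to 32 °C in a dark, humid box. Include a strong producer, a weak producer and an uninoculated well on every plate, and fill the spaces between wells with sterile water to limit drying.

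Scan with automatic corrections disabled, then use ImageJ to measure a fixed area of each well. The blue channel is usually most sensitive to brown pigment. Express blank-corrected darkness relative to the strong control, and record growth so that slow growers are not mistaken for poor producers.

To shorten the assay, scan a dozen known isolates daily and choose the earliest day that reproduces their final ranking, confirming it in three independent runs. A phone with locked exposure in a light box can replace the scanner. Where a plate reader is already available, supernatant absorbance near 400 nm from small broth cultures suits larger collections, although lipid haze must be cleared first.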